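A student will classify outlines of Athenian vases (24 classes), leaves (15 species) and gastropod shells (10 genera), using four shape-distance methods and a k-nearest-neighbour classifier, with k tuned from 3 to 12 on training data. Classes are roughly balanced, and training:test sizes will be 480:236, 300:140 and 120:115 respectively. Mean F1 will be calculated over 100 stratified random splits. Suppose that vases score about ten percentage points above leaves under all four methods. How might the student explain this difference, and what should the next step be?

My first thought is that vases have more training examples, 480 against 300. But a nearest-neighbour classifier depends mainly on examples per class, and 480 over 24 and 300 over 15 both give 20. Training size therefore offers little explanation for this gap. Vases also have more competing classes, which would ordinarily make their task harder. Only shells, at 12 per class, have a sampling disadvantage.

Could outline processing favour vases? They have a natural upright orientation, whereas leaves vary in alignment and stalk inclusion. That could affect all four methods, but a ten-point loss would need widespread inconsistency, which overlaying outlines should readily reveal.

I would read the result as vase classes being better separated by outline relative to their internal variation. Potters worked to standard forms, and those classes are largely defined by shape, while leaves vary within species and different species can share outlines. Next, I would examine confusion matrices and per-class F1, compare within-class and between-class distances, and view the misclassified leaves. That would show whether a few similar species cause the gap or the overlap is general, and whether features such as margins or venation are worth adding.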